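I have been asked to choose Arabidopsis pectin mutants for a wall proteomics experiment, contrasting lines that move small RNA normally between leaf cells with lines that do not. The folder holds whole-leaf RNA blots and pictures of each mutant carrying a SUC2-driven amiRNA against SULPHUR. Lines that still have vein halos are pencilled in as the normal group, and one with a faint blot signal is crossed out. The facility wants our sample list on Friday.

My contrast is only as good as these groups. Halos partly reflect phloem delivery via primary plasmodesmata, so the "normal" group could contain secondary plasmodesmata mutants.

I'll postpone the list and cross the lines to an epidermal ATML1-driven reporter, whose amiRNA must cross secondary plasmodesmata to bleach mesophyll. I'll group them by partial blade regreening, ideally with epidermal silencing preserved. The crossed-out line stays until I compare its mesophyll/epidermis amiRNA ratio with the parent's, since a drop suggests impaired movement. Few mutants have been tested with both reporters, so I'll score ours side by side.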